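When does an effect that survives a block prove that the blocked thing wasn't needed? Less often than I'd thought. The inhibitor LDN-193189 leaves part of a TGF-β signal standing, though its target receptor does carry that signal. Possibly the inhibited receptor still helps a neighbouring one do the work.

My other reading was on reaching movements. People told to stop compensating deliberately for a rotated cursor probably keep doing it a little, so an improvement gets attributed to unconscious learning. Drugs and instructions work quite differently, but either can leave a remainder that is credited to something else.

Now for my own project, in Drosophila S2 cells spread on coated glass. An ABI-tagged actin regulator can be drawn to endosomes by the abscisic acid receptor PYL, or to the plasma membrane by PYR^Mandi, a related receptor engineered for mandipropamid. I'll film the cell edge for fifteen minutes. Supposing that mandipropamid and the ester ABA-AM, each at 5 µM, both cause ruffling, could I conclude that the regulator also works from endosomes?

That inference needs one route to be completely shut, when it has only been engineered against. A trickle through such a route can be enough for a sensitive response. PYR^Mandi is my partly inhibited receptor, and "signalling from endosomes" is my unconscious learning. A little regulator at the plasma membrane could explain the ruffles.

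In mammalian cells, PYR^Mandi does bind ABI weakly at 5 µM ABA-AM, despite PYL, probably because some affinity persists. There's no detectable reverse leak with mandipropamid. For fly cells I can only suspect the same. I'll repeat the treatment without PYR^Mandi, where true endosomal signalling should still give ruffles. In cells with both receptors I'll titrate ABA-AM, starting around 200 nM, where mammalian cross-talk is under 10%, and measure ABI at both membranes before interpreting anything.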